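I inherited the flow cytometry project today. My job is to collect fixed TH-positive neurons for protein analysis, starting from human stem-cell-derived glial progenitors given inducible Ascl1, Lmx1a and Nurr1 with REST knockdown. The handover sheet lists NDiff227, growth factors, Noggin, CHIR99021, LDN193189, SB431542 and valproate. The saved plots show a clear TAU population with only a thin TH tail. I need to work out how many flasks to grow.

These are glial progenitors on a fibroblast-style recipe. NDiff227 and CHIR99021 both hold back TH in these cells while sparing TAU, which could explain that thin tail. Extra flasks would multiply the waste, whereas changing medium might gain me about tenfold.

I will keep 2 µg/mL doxycycline on from the day after transduction, then switch on day 3 to B27/Neurobasal with growth factors, dropping all five other additives. The evidence is slim, so I will check day 14 TH counts against old-medium flasks across independent batches before scaling up.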